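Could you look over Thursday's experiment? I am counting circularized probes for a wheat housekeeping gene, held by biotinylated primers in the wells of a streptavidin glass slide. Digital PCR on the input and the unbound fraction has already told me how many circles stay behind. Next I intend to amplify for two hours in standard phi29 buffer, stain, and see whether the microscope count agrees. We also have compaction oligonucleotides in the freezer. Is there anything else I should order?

Order PEG 4000 and include it at 15% during amplification, replacing 15 µl of water with 50% stock in every 50 µl. Expect roughly one round, bright spot for each bound circle. Without it, the DNA spreads across streptavidin glass into dim, ragged patches that software overlooks or splits, making your comparison with digital PCR misleading. Leave the compaction oligonucleotides frozen, because they work far less well and add nothing alongside PEG. The best concentration is established for only one surface, so compare spot number, intensity and shape at 0, 10, 15 and 20%.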